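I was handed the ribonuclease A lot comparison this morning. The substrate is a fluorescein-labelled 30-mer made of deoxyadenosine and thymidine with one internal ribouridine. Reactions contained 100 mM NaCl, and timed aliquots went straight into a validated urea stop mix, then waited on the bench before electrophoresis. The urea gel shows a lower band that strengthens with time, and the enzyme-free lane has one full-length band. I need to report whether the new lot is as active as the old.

A band's position reflects shape as well as length, even in urea. Guanine-rich strands can use carried-over cations to fold while a sample waits, and then run ahead as though they had been cut. So I should ask whether these salty samples could contain an intact species that runs fast.

That kind of fold needs guanines, and this substrate has none. The sodium and the wait therefore give me no reason to doubt the lower band. The enzyme-free lane agrees. I see no need to precipitate the aliquots or order a doubly labelled substrate, and I will use the scans I have.

For each lane I will subtract the local background and calculate the fraction cleaved as lower-band intensity divided by the sum of both bands, making sure neither is saturated. Then I will plot that fraction against time and fit the early, linear portion for each lot. After normalising for the amount of enzyme, I will report the ratio of new to old slopes, with the spread between any replicates.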